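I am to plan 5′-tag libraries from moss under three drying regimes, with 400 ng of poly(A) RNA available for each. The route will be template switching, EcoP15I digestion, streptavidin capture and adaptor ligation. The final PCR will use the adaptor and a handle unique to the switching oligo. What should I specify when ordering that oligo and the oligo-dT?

Low input would be most people's worry, but I have four times the 100 ng minimum.

What bothers me is relying on an attached marker to prove identity. The attaching reaction may have other takers, and they will be marked just as well. Dyes meant for a protein's cysteine do this: given long enough, they label amines and produce a bright but wrongly labelled probe.

My other taker could be the oligo-dT. Left bare, it can generate products containing its own sequence, perhaps because reverse transcriptase copies to its 5′ end and switches there. Those would carry biotin and handle, survive purification, and take reads away from drought-responsive genes.

So I'll specify 5′ biotin-TEG on both oligos. The primer will be biotin-TEG, an EcoP15I site and twenty Ts, used at about 1.2 µM like its partner. The suppression is only qualitatively documented, so I won't assume it is complete. Poly(A) ends will reach the beads but, having no handle, shouldn't multiply exponentially. I'll search the raw pilot reads for primer sequence in both orientations.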